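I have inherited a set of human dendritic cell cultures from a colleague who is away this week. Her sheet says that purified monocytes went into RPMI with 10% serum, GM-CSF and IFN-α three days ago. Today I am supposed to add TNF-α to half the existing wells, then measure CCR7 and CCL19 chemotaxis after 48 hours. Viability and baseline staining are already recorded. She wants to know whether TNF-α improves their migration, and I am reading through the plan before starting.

CCR7 and migration after TNF-α treatment partly reflect whichever differentiation cytokines remain in the well. With cells grown in IL-4, even a small remainder suppresses the response, and IL-13 also lowers CCR7. For those cultures I would wash repeatedly and restart with only GM-CSF and TNF-α.

Her cells, though, were made with GM-CSF and IFN-α. Neither suppressive cytokine was ever added, so I have no such carryover to remove. Washing would lose cells and alter the conditions she wants tested. I will follow her sheet.

Today I will bring the treated wells to 20 ng/mL TNF-α and give the others diluent. In two days I will harvest them, floaters too, and stain CCR7, CD25 and CD83. Equal numbers of live cells will go onto 8 µm membranes over 500 ng/mL CCL19, using RPMI with 1% human albumin. After five hours I will count the cells below and subtract each group's movement without chemokine. Comparing treated and untreated wells within each donor will answer her question.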